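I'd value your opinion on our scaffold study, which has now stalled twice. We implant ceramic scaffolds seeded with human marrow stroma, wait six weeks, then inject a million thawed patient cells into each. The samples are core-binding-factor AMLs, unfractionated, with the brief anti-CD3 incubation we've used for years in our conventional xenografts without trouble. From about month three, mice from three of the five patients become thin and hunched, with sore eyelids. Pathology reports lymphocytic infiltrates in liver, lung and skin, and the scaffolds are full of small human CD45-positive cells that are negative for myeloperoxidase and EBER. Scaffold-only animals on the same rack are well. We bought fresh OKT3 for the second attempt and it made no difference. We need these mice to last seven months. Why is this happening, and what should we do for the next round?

This is almost certainly xenogeneic graft-versus-host disease from the patients' T cells. The timing and organs fit, negative EBER argues against EBV-driven lymphoproliferation, and the MPO-negative cells are unlikely to be CBF blasts. Confirm it by staining your existing blocks for human CD3, with CD20 and CD33 for comparison.

The likely reason your usual method fails is the route. A brief OKT3 incubation probably just coats T cells for the mouse to clear, which works well in the circulation. Inside a scaffold, they may escape clearance and expand. Slow CBF grafts also give survivors months to take over. Fresh antibody would fix neither problem.

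For the next round, I would switch to the tail vein, since circulating AML can colonize established humanized implants without irradiation. Incubate with 1 microgram of OKT3 per million cells for 15 to 30 minutes and inject 0.4 to 1 million per mouse, unwashed. Results vary between labs and ceramic may seed differently, so check T-cell control and scaffold colonization in a few mice first.

If you need direct injection, do the following:

- Remove T cells physically. Thaw with DNase, filter, and use CD3 magnetic depletion. Aim for under 0.1% T cells, repeating the pass if needed. That still leaves up to 1,000 per scaffold, multiplied by the scaffolds per mouse.
- Check purity with CD5 or CD7 and CD8 alongside CD3, since the beads can mask it. Avoid depletion cocktails containing CD2 or CD19, which inv(16) and t(8;21) blasts, respectively, can express.
- Add OKT3 in vivo to catch the remainder. Regimens vary, but about 10 to 100 micrograms intraperitoneally within two days of injection, then weekly for four weeks, is a reasonable range to pilot with your vet.

Either way, weigh weekly and bleed every three to four weeks for human CD45, CD3 and CD33. Rising T cells are your cue to redose before illness appears.

Include a previously affected patient, as vigorous AML can hide the problem, and thaw about twice the cells you need to cover losses. If T cells still break through, sort CD3-negative blasts or select CD34-positive cells. MHC class I/II-deficient NSG hosts are a further fallback.

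Mice already hunched are unlikely to last, so harvest them now for flow. In the new cohort, analyze each scaffold even if blood is negative, and confirm grafts by fusion transcript PCR or FISH, since human CD45 alone can mislead.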